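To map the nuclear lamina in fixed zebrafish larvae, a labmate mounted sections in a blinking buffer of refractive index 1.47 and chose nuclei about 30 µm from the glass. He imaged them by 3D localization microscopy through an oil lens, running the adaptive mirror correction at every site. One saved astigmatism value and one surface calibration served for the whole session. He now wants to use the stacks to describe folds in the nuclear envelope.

The telling detail is that a setting saved at the surface was used 30 µm down. Oil and this buffer are only nearly matched, so spherical aberration accumulates, and the higher orders that the mirror leaves behind make spots rounder. Folds could therefore look shallower than they are. A new calibration would fix the scale, but z would stay noisy, because its error is roughly the uncertainty in wx − wy divided by the calibration slope.

The remedy is to raise the astigmatism as he goes deeper. He should model the point spread function for his objective and buffer at a series of depths, refocusing and subtracting just the corrected modes. At each depth, he should vary the astigmatism until the fitted width difference, wx − wy, follows his surface curve against z. He can then reimage each nucleus with the value for its depth, added after correction.

Amplitudes from another tissue or microscope may not transfer. He can test his own by checking that known stage steps, scaled for focal shift, give equal shifts in z.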